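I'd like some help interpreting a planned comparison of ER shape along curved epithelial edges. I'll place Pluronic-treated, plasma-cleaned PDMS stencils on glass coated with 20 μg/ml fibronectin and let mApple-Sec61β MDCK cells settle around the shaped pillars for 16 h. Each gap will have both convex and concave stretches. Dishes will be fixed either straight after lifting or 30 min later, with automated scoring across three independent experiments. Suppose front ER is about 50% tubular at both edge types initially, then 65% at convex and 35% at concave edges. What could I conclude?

Let's imagine our interpretation turned out wrong despite matching baselines, and trace back to what those baselines couldn't see. One candidate is the floor of the gap. The stencil could remove fibronectin or leave Pluronic behind, which would matter only once cells tried to advance. But both curvatures border the same gap and share its treatment. To produce opposite responses, the residue would have to follow curvature consistently across three experiments. A general change in migration speed is much more plausible than that.

Lifting could also injure one edge type more, with the ER responding only later. However, Pluronic limits attachment to the pillars, and we would need widespread, curvature-specific damage to shift the averages this far. Torn or retracted cells should be visible in our images, so this seems unlikely too.

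Finally, convex cells may flatten while concave cells stay thick, making crowded tubules look like sheets. Automated scoring wouldn't protect us from that. It could affect the size of the difference, but explaining all 30 points would require extensive misclassification, which we should notice by comparing masks with well-resolved regions of the raw images.

We could reasonably conclude that front ER reorganises according to edge curvature within 30 minutes of release, becoming more tubular at convex edges and more sheet-like at concave ones, by about 15 points each. The equal starting values argue against a difference imposed during confinement. Whether curvature acts through protrusion, contractility or something else remains a question for perturbation experiments.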